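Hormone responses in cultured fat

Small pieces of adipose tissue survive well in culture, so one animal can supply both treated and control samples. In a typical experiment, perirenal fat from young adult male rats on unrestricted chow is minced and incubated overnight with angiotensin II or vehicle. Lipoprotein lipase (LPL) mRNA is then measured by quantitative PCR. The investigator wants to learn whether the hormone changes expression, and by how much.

A flat result from fat dissected as the lights come on could wrongly suggest that the hormone is inactive. Even in fed rats, angiotensin II lowers LPL mRNA in tissue taken 6 or 12 hours after lights-on, but not detectably at lights-on or mid-dark. The likely explanation is that its signal relay, phospholipase C β4, is most plentiful in the later half of the light phase.

On a 12-hour light, 12-hour dark cycle, add six hours to the lights-on time and begin euthanasia then. Keep food available throughout, because an overnight fast also removes the response. Collection two or three hours into the light phase is untested and lies close to an unresponsive time.

For each rat, subtract reference-gene Ct from LPL Ct to obtain ΔCt, then subtract vehicle ΔCt from treated ΔCt to obtain ΔΔCt. Fold change is 2^(−ΔΔCt).

Evidence for this window is limited, and it may not extend to females or other depots. Check it by comparing ΔΔCt between collections at lights-on and six hours later.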